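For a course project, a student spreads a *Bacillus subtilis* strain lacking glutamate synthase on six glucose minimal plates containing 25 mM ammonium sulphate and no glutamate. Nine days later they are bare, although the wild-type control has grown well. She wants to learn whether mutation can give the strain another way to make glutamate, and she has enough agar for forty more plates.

**1. Do bare plates show that suppressors are too rare to find?**

No. A substitute route starts out inefficient, so mutants may be present but have too little ammonium to form colonies.

**2. Why doesn't the control settle this?**

The wild type uses the efficient native pathway, which the recipe was designed to suit.

**3. What should she pour next?**

Before plating more cells, she should raise ammonium sulphate to 134 mM and add 74 mM urea, comparing this with each change alone and with her original agar.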